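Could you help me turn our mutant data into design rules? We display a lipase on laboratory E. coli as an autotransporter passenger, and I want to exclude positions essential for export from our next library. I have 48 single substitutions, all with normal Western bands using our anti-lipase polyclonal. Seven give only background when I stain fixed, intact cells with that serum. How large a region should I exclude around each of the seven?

Hold off on excluding anything, because you could discard useful positions. Those seven may be exported and active. A substitution can apparently reshape a passenger enough to conceal its epitopes from a whole serum, while the denatured protein still blots normally. Evidence for this is limited, so settle each case directly.

1. Incubate unfixed cells (10^9/mL) with proteinase K (20 µg/mL, 37°C), long enough to strip wild-type passenger while sparing a protease-sensitive periplasmic marker. Stop, then blot treated and untreated samples with your serum. Loss of the band indicates exposure.
2. Put triple FLAG near the passenger's C terminus, clear of the substitutions, in wild type and all seven. Verify unchanged expression, then co-stain in one strain with untagged and export-defective controls. Tag signal without serum signal indicates display with hidden epitopes.
3. For variants that resist digestion, repeat after permeabilization to rule out a protease-resistant fold.

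Base exclusions only on variants that lack surface tag and release, and are digested only once permeabilized. Keep exposed variants eligible, and leave conflicting cases out of your rules.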